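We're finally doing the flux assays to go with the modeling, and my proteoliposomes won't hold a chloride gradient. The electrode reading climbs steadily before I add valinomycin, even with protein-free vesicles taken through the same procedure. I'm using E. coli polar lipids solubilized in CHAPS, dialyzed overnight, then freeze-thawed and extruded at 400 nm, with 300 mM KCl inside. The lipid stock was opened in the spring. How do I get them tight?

Residual CHAPS is the likeliest cause, with aged lipid close behind. Overnight dialysis is short, so go to 36 to 48 hours with three or four changes of at least 500 to 1,000 volumes. If needed, finish with washed Bio-Beads SM-2, about 50 to 100 mg/mL for two hours.

To separate the two in an afternoon, make detergent-free vesicles from the old stock and a fresh ampoule. If both hold, blame CHAPS. If only the old stock leaks, it has probably oxidized or hydrolyzed. Replace it and store aliquots in glass under argon at −20 °C or below.

If both leak, check osmotic balance and handling. Match the outside solution to the inside, typically with 300 mM potassium isethionate or glutamate plus 1 mM KCl and the same buffer, including in the exchange column. Remove chloroform thoroughly with a pentane rinse and vacuum drying. Use about 20 mg/mL lipid, three to five freeze-thaws and 21 extrusion passes, then spin through Sephadex G-50 just before each measurement and stir gently.

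Record a buffer-only baseline to exclude electrode drift, and rinse the chamber and stir bar with ethanol, then water, since valinomycin and detergent carry over. End each run with detergent to release all the chloride. Tight blanks should lose no more than a few percent of that over several minutes.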